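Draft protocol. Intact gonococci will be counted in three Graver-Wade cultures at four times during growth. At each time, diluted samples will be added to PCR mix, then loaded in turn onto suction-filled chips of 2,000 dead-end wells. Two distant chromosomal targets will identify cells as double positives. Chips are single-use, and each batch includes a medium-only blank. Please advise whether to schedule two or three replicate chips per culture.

Comments. Carryover between samples is the usual concern in a time course, but disposable chips and blanks cover it.

Replication depends on an earlier matter, which is that samples queue in reagent before being divided. If a reagent breaks up the units being counted, their parts are distributed independently, and averaging cannot remove an error that all replicates share.

PCR mix lyses gonococci, so expect fewer double positives and more singles. A third chip lengthens the queue, and the culture loaded last could falsely appear the least healthy. Adding cells at the last moment reduces the wait without abolishing it. Arrange instead for lysis to happen inside the wells, where both targets stay together, and then decide on replicates.

1. Prepare cell-free mix in advance, with 5 µL of 2x master mix in every 8 µL.
2. Dilute each sample in fresh Graver-Wade to about 250 colony-forming units per 2.5 µL.
3. Load 2.5 µL of suspension alone.
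4. Follow with 8 µL of mix, and seal immediately with oil.
5. Pilot three chips per culture in this order, dropping to two if their scatter is small beside the growth you need to detect.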